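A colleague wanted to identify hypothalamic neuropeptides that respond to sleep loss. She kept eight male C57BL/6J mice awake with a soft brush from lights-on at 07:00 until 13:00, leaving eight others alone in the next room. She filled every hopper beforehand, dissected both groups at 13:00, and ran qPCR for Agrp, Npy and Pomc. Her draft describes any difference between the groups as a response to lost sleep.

Filling every hopper is the customary control for nutrition, but it equalizes only access to food. Mice treated this way may eat no more than sleepers, or over twice as much, and can finish about 5% lighter. Her three transcripts all respond to energy state, so the draft's attribution is premature.

Because laboratories get mixed results, she should find out what happens in hers. That means measuring food eaten, net of crumbs, and comparing each animal's final weight with its average from two earlier days at 13:00.

A fall in weight would call for more than pair-feeding. She should add undisturbed mice without chow from 07:00 to 13:00, confirm that they sleep and lose a similar amount, and dissect without refeeding. She could also prevent the loss with palatable food, offering sleeping controls the same diet. A rise in intake would call for matched portions or empty hoppers all round, with continued weighing because bigger meals may still fall short.

Transcripts differing from both fed and fasted sleepers would be her strongest candidates, although handling stress remains and warrants measuring corticosterone.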